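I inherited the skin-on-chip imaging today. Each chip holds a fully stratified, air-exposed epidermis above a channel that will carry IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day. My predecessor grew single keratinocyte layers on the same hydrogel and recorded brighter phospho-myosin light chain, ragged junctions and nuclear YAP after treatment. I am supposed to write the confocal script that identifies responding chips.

A script that looks for brightening could miss every responder. Sharing a hydrogel does not make those single layers predictive, because stratified epidermis can lose myosin phosphorylation under these cytokines. Ragged junctions and nuclear YAP occur in both, so they cannot tell me the direction.

I will subtract background, divide treated by untreated chip intensity at matching depths, and score border continuity. I expect dimmer, broken outlines. That expectation rests largely on one cell line, so I will check independent pilot chips, with CCL20 confirming stimulation, before fixing any threshold.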